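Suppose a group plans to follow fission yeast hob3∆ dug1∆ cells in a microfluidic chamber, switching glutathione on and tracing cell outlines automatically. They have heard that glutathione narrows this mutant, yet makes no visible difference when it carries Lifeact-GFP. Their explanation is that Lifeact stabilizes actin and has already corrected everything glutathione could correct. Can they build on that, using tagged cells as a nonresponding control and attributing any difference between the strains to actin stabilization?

That explanation is possible, but it is too uncertain to define a control. In liquid culture at 30°C, glutathione narrows untagged hob3∆ dug1∆ cells to roughly wild-type width, and tagged cells show no visible change. Lifeact-GFP comes with a milder shape defect and can alter actin dynamics, so it may leave little to correct. However, the contrast sets measured widths against appearance. Tagged cells may undergo wall and septum changes that escape the eye.

The chamber experiment should therefore treat both responses as unknowns. Run tagged and untagged deletion strains in parallel, each with and without 1 mM glutathione, and measure width at the septum identically in three biological replicates. Untreated channels are essential because deleting dug1 alone corrects much of the defect. Include untagged wild type as a reference and untagged hob3∆ with dug1 intact, which does not narrow in ordinary liquid culture.

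Calculate rescue as untreated minus treated width. Estimate masking as untagged rescue minus tagged rescue, with a confidence interval. Even a clear difference would not establish actin stabilization as its cause. The group should drop the assumed negative control and judge glutathione by untagged widths.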